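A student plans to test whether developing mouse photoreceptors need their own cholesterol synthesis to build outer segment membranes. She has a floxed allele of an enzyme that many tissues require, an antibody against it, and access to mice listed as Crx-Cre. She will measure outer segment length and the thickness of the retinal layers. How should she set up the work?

**1. Which animals should she breed?**

She should check the construct and use the 219-kb BAC-Crx-Cre, which recombines in neural retina without detectable activity in the pigment epithelium. The 12-kb line shares the name but deletes in that epithelium too, so its defects cannot simply be attributed to photoreceptors.

**2. How much can the choice alter the outcome?**

In mice lacking HSP90α throughout the body, deleting HSP90β with the 12-kb line causes retinal whorls and stunting. The BAC line leaves growth normal and early layers grossly intact, yet most photoreceptors make no outer segment. This contrast is known for the HSP90 pair and isn't established for cholesterol enzymes, but the wide need for her enzyme makes BAC the default.

**3. What must she check before interpreting short outer segments?**

She needs evidence that photoreceptors lost the enzyme, which inner retinal protein can obscure in a whole-retina blot. She also needs to distinguish poor construction from later decay. She should therefore stain sections for the enzyme and begin measuring early, around postnatal day 9.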